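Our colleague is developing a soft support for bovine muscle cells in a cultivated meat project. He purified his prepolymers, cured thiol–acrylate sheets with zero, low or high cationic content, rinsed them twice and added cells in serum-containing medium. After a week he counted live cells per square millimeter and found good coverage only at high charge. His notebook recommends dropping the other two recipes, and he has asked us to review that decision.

Two rinses were all that separated curing from seeding. Clean starting materials can still yield a gel that suppresses colonization, most likely through retained solvent or unincorporated polymer. High charge can conceal this, making usable recipes look around ten times worse than they need be.

He should keep all three and compare his present preparation with sheets dialyzed for several days in abundant water, refreshed each day. Dialyzed sheets should then spend an hour in 70% ethanol, as should an extra undialyzed set. After three sterile PBS washes and an hour in medium at 37°C, all should be seeded together, with plastic as a reference.

On days 3 and 7, he should compare high-charge to zero-charge density ratios across preparations. If the uncharged sheets recover and the ratio nears one, his reason for discarding them disappears. He should also measure spread area and circularity (4π × area/perimeter²), since numbers can recover while cells stay round.

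This behavior is not established for muscle cells, and a later move to serum-free medium may still call for adhesive motifs.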